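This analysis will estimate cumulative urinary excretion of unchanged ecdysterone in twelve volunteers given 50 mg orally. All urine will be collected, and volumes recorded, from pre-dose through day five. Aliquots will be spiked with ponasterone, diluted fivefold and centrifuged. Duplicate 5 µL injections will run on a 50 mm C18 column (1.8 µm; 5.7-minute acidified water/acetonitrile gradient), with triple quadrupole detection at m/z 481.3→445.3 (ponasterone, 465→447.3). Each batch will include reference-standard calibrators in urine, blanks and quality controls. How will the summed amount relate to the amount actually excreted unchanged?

Each collection's concentration will be multiplied by its volume and the products summed. Urine calibrators, dilution and the internal standard should largely compensate for matrix effects, and five days comfortably covers a compound eliminated with a half-life of hours.

Deoxy metabolites could share ponasterone's transition and, if they co-eluted, inflate its signal and lower the estimate. However, 14-deoxyecdysterone retains the side-chain 25-hydroxyl that ponasterone lacks, so it should elute appreciably earlier on this gradient. It is also 16 mass units lighter than ecdysterone and will not be counted as parent.

With quality controls passing, the sum should match the amount excreted unchanged in urine, within ordinary assay error of roughly 15%.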